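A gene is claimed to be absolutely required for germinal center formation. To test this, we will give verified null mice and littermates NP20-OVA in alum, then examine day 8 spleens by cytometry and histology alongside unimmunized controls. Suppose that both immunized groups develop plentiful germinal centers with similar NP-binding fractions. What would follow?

Similar outcomes under strong stimulation can conceal unequal underlying states. Bees, for example, respond alike to well and poorly learnt odours at high concentration, probably because either is enough to trigger the reflex. The corresponding effect may well operate here, since dense NP-OVA leaves so few OVA binders that altered competition can be invisible.

That would mislead us if the conclusion depended on the groups being equal. The claim under test, though, predicts no germinal centers without the gene. A ceiling can hide a difference in degree, but cannot create structures that an animal is unable to form.

Use NP20-OVA as planned. If null mice show induced B220+ Fas+ GL7+ cells and germinal centers in sections, report that the gene is not absolutely required for their formation.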